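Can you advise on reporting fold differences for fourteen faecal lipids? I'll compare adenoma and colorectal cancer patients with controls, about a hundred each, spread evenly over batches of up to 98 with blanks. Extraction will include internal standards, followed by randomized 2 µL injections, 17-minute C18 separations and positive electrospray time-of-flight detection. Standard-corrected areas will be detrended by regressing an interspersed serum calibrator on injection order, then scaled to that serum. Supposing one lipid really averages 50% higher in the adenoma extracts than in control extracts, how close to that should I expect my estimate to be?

My first concern is that serum is a fairly uniform matrix, whereas faecal extracts vary widely, so the calibrator cannot reproduce their ion suppression. But scaling to serum applies a common factor that cancels in a ratio of groups. To bias that ratio, suppression left over after internal-standard correction would have to differ systematically by diagnosis. Turning 1.5 into 1.0 would require a one-third loss specific to adenoma extracts, which seems unlikely with chromatographic separation and reasonably matched standards.

I also wonder about injection-to-injection fluctuations that the regression misses. Randomization and balanced batches turn these into noise. Even a residual CV of 20% gives only about 3% standard error on the ratio with a hundred per group, so it would take enormous instability to obscure the difference.

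I would therefore expect an estimate close to 1.5, roughly 1.4 to 1.6 from analytical error alone, provided the peak is within the linear range. Generalizing to the patient population is less precise: a between-person CV of 50–100% gives a rough 95% interval between 1.3–1.7 and 1.1–2.0. I would report each fold difference with its confidence interval, state whether it uses arithmetic or geometric means, account for fourteen comparisons, and describe the values as relative abundances in extracts.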